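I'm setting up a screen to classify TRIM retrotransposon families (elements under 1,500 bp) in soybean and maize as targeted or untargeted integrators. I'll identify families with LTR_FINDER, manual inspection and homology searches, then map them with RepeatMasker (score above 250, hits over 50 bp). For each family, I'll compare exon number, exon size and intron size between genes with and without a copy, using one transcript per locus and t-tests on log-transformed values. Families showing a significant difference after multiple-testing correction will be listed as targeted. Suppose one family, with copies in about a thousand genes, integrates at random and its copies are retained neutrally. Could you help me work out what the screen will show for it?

You might expect a randomly integrating, neutral family to show no difference between genes with and without a copy, and so be listed as untargeted.

However, random integration gives each base an equal chance of being hit, so a 20 kb gene collects about ten times as many insertions as a 2 kb gene. Would that bias be large enough to matter? It would be negligible only if genes were similar in length or the sample were small. Soybean and maize genes range from under a kilobase to tens of kilobases. If the standard deviation of length is comparable to the mean, genes that are hit will average roughly twice the usual length. Long genes mostly have more exons and larger introns, which are two of your three measures. With about a thousand occupied genes, those differences should be highly significant, although exon size may shift little or even fall. Log transformation, multiple-testing correction and using one transcript per locus all leave this bias in place.

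To fix it, repeatedly place the same number of genic insertions at random across the searchable gene sequence, and compare your observed statistics with those simulations. Alternatively, model insertion counts per gene with log gene length as an offset. Only departures from that expectation suggest targeting or selective retention.

As designed, the screen will almost certainly misclassify this family as targeted, with an apparent preference for genes with more exons and longer introns.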